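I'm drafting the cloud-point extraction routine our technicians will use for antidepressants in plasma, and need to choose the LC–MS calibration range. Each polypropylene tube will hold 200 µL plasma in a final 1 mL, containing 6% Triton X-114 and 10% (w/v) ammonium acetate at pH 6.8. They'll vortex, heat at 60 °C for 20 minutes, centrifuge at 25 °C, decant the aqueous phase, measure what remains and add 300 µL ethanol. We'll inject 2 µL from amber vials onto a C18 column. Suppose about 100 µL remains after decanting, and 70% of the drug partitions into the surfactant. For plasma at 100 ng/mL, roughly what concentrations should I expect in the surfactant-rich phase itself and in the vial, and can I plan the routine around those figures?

I start with 200 µL of plasma at 100 ng/mL, which contains 20 ng. Recovering 70% puts 14 ng into 100 µL, or 140 ng/mL. Adding 300 µL of ethanol makes about 400 µL, giving 35 ng/mL and 70 pg per injection. That is an overall dilution, but the amount is typically ample for antidepressants on a triple quadrupole.

Is the phase volume believable? The tube holds roughly 60 mg of Triton, so 100 µL implies a concentrated phase, which is reasonable after heating with salt. Could it redissolve during the spin? Triton X-114 typically clouds near 23 °C, close to the centrifuge temperature, but this much acetate should lower the cloud point, and the remaining volume is measured anyway. Could it float and be poured away? Typical densities are about 1.05 g/mL for the surfactant and 1.02 for this salt solution, so it should settle. Many antidepressants are protonated at pH 6.8, but the stated 70% already accounts for that.

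The ethanol is a strong injection solvent, though 2 µL is usually tolerable on an ordinary analytical C18 column. The surfactant is harder to dismiss, since the vial will contain up to about 15% Triton. That leaves the calculated concentration unchanged, but risks suppressing ionization and fouling the source over a long run.

I'm confident in planning around roughly 140 ng/mL in the surfactant-rich phase and 35 ng/mL in the vial, with the instrument range covering 0.35 times the plasma range of interest. I'd use plasma calibrators carried through the whole extraction with isotope-labeled internal standards, and divert the flow to waste outside the analyte windows, including a strong organic wash to clear the Triton.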